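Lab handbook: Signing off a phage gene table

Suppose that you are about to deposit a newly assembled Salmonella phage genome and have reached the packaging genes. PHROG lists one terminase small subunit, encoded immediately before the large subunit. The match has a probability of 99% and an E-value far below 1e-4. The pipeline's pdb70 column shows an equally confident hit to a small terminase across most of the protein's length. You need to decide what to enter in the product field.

The genome has a single small terminase, sitting beside its partner and backed by a broad structural match. A copied name needs questioning when it duplicates a normally single role, or when structures and neighbors point to a different function. Everything here agrees, so use the PHROG label.

1. Accept the family assignment. It clears the working thresholds of at least 80% probability and an E-value of at most 1e-4.
2. Enter "terminase small subunit" as the product. Copying the best hit is reasonable when nothing contradicts it, and this gene's position is the usual one.
3. Place the gene in the DNA packaging category with the large subunit, because the two proteins work together in that process.
4. Copy the family number, database release and existing pdb70 hit into the evidence field, so that later users can see where the name came from. The match already spans most of the protein, and no further search is needed.
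5. Mark the entry as complete and continue with the deposit.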